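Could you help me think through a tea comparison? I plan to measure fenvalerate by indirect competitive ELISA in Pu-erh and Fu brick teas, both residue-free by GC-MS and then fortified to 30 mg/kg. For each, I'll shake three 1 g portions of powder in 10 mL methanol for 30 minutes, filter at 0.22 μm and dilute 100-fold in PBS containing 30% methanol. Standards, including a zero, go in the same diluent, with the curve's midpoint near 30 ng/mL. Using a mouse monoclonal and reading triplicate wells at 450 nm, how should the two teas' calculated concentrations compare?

I'll follow the fenvalerate from the powder to the well. Each gram carries 30 µg, freshly added and readily dissolved during half an hour in methanol. Complete extraction gives 3 µg/mL, and dilution gives 30 ng/mL, right at the curve's midpoint. The molecule is very hydrophobic, so I wonder about losses to surfaces. However, it crosses the filter in neat methanol, where adsorption should be small, and then waits in 30% methanol at near-neutral pH, where hydrolysis is slow. The standards face the same tubes and solvent, so modest losses there should largely cancel.

Next it meets the antibody, accompanied by whatever else left the tea. Polyphenols can bind proteins, and if they kept antibody off the coating antigen, I would see less colour and calculate too much fenvalerate. A clean GC-MS result doesn't exclude that. Near the midpoint, suppressing the signal by a tenth could inflate the result by roughly half, so a difference of that size between the teas would matter.

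How much interference is likely, though? The diluted sample represents only 1 mg of tea per mL, with polyphenols at roughly tens of µg/mL or less. Both teas are microbially fermented, which depletes their catechins, and their large brown pigments extract poorly into neat methanol. Soluble colour and enzyme inhibitors are also washed away before the peroxidase conjugate arrives. I can allow some bias, but I see little reason for a large one peculiar to either tea.

I therefore expect similar calculated concentrations, both near 30 ng/mL in the diluted extract, or about 30 mg/kg in the tea. Recoveries of roughly 75–120% would be unsurprising, and I wouldn't interpret a small gap as a real difference. Running each unfortified extract beside the zero standard would conveniently show any remaining matrix bias.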